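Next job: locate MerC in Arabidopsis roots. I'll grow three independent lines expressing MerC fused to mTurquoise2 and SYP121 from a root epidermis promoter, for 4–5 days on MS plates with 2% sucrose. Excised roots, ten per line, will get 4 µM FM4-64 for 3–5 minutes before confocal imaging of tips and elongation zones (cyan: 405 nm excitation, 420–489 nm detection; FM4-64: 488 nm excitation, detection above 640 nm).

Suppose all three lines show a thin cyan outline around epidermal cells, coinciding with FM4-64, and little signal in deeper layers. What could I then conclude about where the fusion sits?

After only 3–5 minutes, FM4-64 mainly labels the plasma membrane. A few early endosomes may appear, but the dye takes far longer to reach the tonoplast, so it is a suitable reference here. SYP121 is a plasma membrane syntaxin, which makes a matching cyan outline the expected result.

The main alternative is a neighbouring compartment that the microscope cannot resolve. In expanded cells, the vacuole presses the cytoplasm and tonoplast close to the cell surface. The images also include tip cells, however, which have abundant cytoplasm and small vacuoles. There, a tonoplast protein would outline internal compartments, an ER protein would ring the nucleus, and a cleaved fluorophore would fill the cytosol and nucleus. A thin outline alone in those cells makes all three unlikely.

Cell wall autofluorescence under 405 nm excitation is another candidate, but it would have to rival mTurquoise2 to explain the pattern. Young epidermal walls are unlignified and fluoresce weakly, and the stronger wall signal usually comes from deeper, mature tissue. An untransformed root at the same settings would confirm this easily. Bleed-through from FM4-64 is negligible, since it emits far beyond 420–489 nm. Secretion into the wall is also implausible for a membrane protein fused to a membrane-anchored syntaxin.

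The reasonable conclusion is that the fusion sits predominantly at the plasma membrane of root epidermal cells in the regions imaged, consistently across three independent lines. The weak signal in deeper layers fits the epidermal promoter, although signal loss with depth means low expression there isn't excluded. The result applies to the SYP121 fusion, and does not show where MerC alone would go, which way it faces or whether it transports mercury.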